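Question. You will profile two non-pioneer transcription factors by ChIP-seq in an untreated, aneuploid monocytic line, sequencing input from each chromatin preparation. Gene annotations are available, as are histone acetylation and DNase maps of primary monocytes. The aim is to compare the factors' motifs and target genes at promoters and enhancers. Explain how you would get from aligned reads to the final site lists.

Model answer. Aneuploidy raises the familiar concern about copy number, which the matched inputs already address.

A less visible difficulty is that lists of statistical calls are to be compared as though they were lists of physical events. Two lists with the same nominal error rate may validate at very different rates, since the calculation concerns only departure from background. A difference in reliability can then pass for a difference in biology.

Both factors depend on open DNA, yet closed regions can account for a quarter or more of peaks called below 1% FDR, and the share varies widely between factors. Why they arise is unknown. They are chiefly distal and appear largely to fail validation, though few have been tested. The factor with more of them would seem to have more enhancers, more targets and a weaker motif preference.

After calling peaks and removing routine artifacts, I would represent each by its most enriched window of about 250 bp. For both factors alike, I would retain only windows directly overlapping monocyte DNase-sensitive regions, since a map from a close relative can serve. I would tally losses separately for distal peaks and for those centred within 500 bp of a transcription start site.

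Excluded peaks should show markedly fewer motifs and less acetylation, and should seldom reach twofold enrichment by qPCR in two independent ChIPs. If they resemble retained peaks, the map or filter needs rethinking. Otherwise, the accessible peaks become the final lists.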